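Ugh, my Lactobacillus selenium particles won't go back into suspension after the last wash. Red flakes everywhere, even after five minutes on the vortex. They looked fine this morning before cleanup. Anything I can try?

Try sonication, since vortexing rarely breaks up a compacted selenium pellet. Dilute a small aliquot about fivefold and give it five to ten minutes in a cold bath sonicator. If flakes remain, use a probe on ice at about 20% amplitude, five seconds on and ten off, for one minute of sonication. Hard pelleting is the likeliest cause, and this may be all it needs.

If the flakes persist or return, the washes may have stripped the stabilizing coat, or the liquid may be too salty or acidic. Take two more aliquots, put one into 5 mM Tris at pH 8 and the other into the same buffer with 0.1% BSA, then sonicate and leave for an hour. Recovery in buffer alone points to pH or salt, while needing BSA suggests a lost coat. If you plan to analyze the native proteins, try 0.05% Tween 20 instead, though it must be removed before mass spectrometry.

Treat the rest with whichever works, and check the size by DLS if you can. If recovery is only partial, spin at 500 g for two minutes, keep the orange supernatant and remeasure its selenium content. Material that turns gray or black has probably crystallized and is best remade.

Next time, use the gentlest spin that collects the color, starting around 6,000 g for ten minutes, resuspend immediately, and never let the pellet dry. If your cleanup includes Triton X-100 or SDS, check that step too, since even a mild Triton wash can clump bacterial selenium particles, probably by disturbing their coat. The effect varies between preparations, so compare aliquots washed with and without the detergent, and leave it out if it worsens the clumping.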